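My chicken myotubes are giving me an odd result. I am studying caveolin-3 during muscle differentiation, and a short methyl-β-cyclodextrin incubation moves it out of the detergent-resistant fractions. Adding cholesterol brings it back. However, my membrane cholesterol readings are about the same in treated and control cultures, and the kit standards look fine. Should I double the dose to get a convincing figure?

Keep your dose and measure phosphatidylcholine and sphingolipids alongside cholesterol. Cyclodextrin can take up those lipids too, and a gentle incubation can reduce their shares and release a protein while the bulk cholesterol reading stays put. Your rescue does not reveal what went missing, because extra cholesterol might make up for a different shortage.

Collect at least three independent sets of vehicle, treated, add-back and time-matched recovery cultures. Isolate membranes without detergent, determine protein and cholesterol, and extract with chloroform and methanol. Thin-layer chromatography will do for the other lipids if you include standards and avoid saturated spots. Work in lipid per milligram of protein, with loss equal to 1 − treated/vehicle.

If those lipids are down, describe the shift as cyclodextrin-sensitive and reversible by cholesterol loading. Not every lab sees this pattern, so let your own measurements decide. Your kit could also be missing a cholesterol drop confined to the cell surface. Lowering cholesterol through its synthesis and repeating the gradient would test its role separately.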